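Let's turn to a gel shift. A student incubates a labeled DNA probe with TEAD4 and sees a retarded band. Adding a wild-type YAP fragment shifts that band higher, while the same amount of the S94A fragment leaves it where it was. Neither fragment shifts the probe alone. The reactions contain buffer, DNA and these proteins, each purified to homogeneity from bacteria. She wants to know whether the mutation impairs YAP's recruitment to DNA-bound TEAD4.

She can read this gel in the ordinary way. S94A becomes ambiguous in cells, where it also weakens association with serum response factor, so attributing a lost phenotype to TEAD takes TEAD depletion with wild-type YAP. Her tubes, however, contain purified components, and TEAD4 is the only partner available. No second factor could explain the missing supershift.

She should titrate both fragments, plot the fraction of the TEAD4–DNA complex supershifted against concentration, and compare the curves. Weaker supershifting by S94A means that the mutation impairs recruitment to TEAD4.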